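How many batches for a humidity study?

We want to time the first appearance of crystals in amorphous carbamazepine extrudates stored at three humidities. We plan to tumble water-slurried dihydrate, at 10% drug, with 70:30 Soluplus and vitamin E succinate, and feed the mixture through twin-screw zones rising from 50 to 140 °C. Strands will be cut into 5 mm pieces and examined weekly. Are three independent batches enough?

Best answer: Before counting batches, look at the order in which your ingredients respond to heat. The drug changes well before its carrier is ready to receive it. Whenever a process relies on a short-lived state, whatever captures that state must be available as it forms, or it relaxes into something more stable.

Your dihydrate loses water at 40–80 °C, probably becoming disordered, and recrystallizes at about 85–90 °C, while the Soluplus is still viscous or partly unmelted. Expect crystals on day zero. You could mistake their growth for the failure of a fully amorphous product, and every replicate would share the error.

Three batches is a reasonable start once you change the feeding. Melt only the polymer and plasticizer upstream, through two kneading blocks at 140 °C. Set the drug port and everything after it to about 60 °C, and measure the arriving melt, which can run 5–10 °C hotter. Meter in fully hydrated drug from a second feeder, immediately before a 90° kneading block. Storage stability by this route isn't established, so sample often at first, and admit each batch to the study only when polarized light microscopy shows it free of crystals.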